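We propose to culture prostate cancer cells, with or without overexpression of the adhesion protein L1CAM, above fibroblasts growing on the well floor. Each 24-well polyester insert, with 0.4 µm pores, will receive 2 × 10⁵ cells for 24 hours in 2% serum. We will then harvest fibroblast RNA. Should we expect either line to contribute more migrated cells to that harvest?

The design invites a familiar criticism: when groups differ in an incidental behaviour that affects the measurement, the difference gets the wrong label. Finches hop when played song, for example, so brain areas activated by movement can be mapped as auditory. At this density, L1CAM cells may well cling together on top, which is probably why crowded migration assays can make a motile line look sluggish.

To mislead, however, clumping must detain cells that could otherwise cross. These pores are 0.4 µm wide, far too narrow for a tumour cell's nucleus. Secreted molecules will pass, but the cells will stay above, whether single or clustered.

The authors should therefore expect no migrated cells from either line. I see no need for a density series or earlier sampling, and recommend keeping the proposed seeding and harvesting at 24 hours.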